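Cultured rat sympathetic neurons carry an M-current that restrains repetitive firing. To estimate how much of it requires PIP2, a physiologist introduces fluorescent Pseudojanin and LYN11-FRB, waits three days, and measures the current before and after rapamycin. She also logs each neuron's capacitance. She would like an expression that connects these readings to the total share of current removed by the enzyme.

Let D be the undisturbed current per unit capacitance. The enzyme works even before recruitment, removing a fraction b. Recruitment removes a fraction r of the remainder. Thus:

before = D(1 − b)

after = D(1 − b)(1 − r)

Their ratio, 1 − r, contains no b, even when b approaches one. Estimate D from neurons expressing phosphatase-dead enzyme plus anchor. Recording both groups without rapamycin, and keeping fluorescent cells with little current, gives:

b = 1 − (mean active density / mean dead density)

Total loss is 1 − (1 − b)(1 − r). Laboratories disagree about whether b is substantial, so measure it in your neurons.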